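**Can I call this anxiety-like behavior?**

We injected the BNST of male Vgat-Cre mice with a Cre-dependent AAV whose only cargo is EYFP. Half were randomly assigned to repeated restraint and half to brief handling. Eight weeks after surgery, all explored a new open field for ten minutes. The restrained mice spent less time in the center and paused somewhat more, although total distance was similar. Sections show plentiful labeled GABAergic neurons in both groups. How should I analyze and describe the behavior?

**Best answer**

Yes, the standard reading fits, provided the difference holds up statistically.

Pauses two months after targeting these cells would need a different workup if you had destroyed them. Lasting loss of inhibitory neurons in the BNST or central amygdala can make mice epileptic, and a new arena may set off seizures that pass for freezing. Such experiments need video with EEG during the test. Your vector carries only a fluorescent label, however, and the neurons are still there in both groups. That cause is absent, so proceed with an ordinary open-field analysis.

1. Code the files so that the scorer cannot tell which animals were restrained. Check the tracks against the video for lost frames and reflections.
2. Apply the same center boundary and immobility threshold to every mouse, using the definitions in your protocol. Avoid adjusting them to sharpen the difference.
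3. Calculate percent center time as 100 times the seconds in the center divided by the seconds tracked. Also extract center entries, total distance and time immobile.
4. Check whether general activity explains the avoidance. Similar total distances argue against that, and center distance divided by total distance gives a useful second check.
5. Compare the groups using one value per mouse for each measure. Welch's t test suits roughly normal, independent values. If cage mates shared a treatment, account for cage in the model. Show individual points and the difference with its confidence interval.
6. Report lighting, arena size, testing order, the interval since the last restraint session and any exclusions.

The fourth step matters most for your wording. If the mice cover a normal distance but selectively avoid the middle, write that repeated restraint increased anxiety-like behavior in the open field. Agreement with a second assay, such as the light-dark box, would strengthen the conclusion.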